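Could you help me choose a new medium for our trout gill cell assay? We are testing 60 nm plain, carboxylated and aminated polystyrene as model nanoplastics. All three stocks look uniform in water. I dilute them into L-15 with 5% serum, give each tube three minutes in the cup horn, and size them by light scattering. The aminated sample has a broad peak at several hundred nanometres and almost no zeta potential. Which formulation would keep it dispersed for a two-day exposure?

Keep your medium until you have measured an aliquot that never enters the cup horn. Sonication can aggregate aminated polystyrene in serum-containing medium at settings that suit the other two surfaces. Vortexed beads can initially stay mostly single even with almost no charge. The evidence is narrow and may not extend to L-15, so test it directly.

Make a fresh dilution of each type and divide it. Vortex one half, sonicate the other, and read both immediately beside a bead-free blank. Repeat with independent dilutions. If only the sonicated half broadens, drop that step. If both look poor, then examine the medium, concentration and stock.

For each surface, adopt the mildest handling that gives one main peak near the bead size and a polydispersity index of roughly 0.2 or less. Different handling is fine, because the cells need comparable dispersions. Verify by electron microscopy that single beads predominate.

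Mix the aminated beads just before dosing, and size all types again after two days at your culture temperature. Slow clustering could still affect your late readings.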